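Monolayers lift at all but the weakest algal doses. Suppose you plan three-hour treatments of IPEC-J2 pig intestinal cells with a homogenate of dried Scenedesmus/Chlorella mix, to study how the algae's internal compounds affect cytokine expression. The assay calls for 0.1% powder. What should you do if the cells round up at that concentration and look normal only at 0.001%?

Try washing before accepting the lower dose. IPEC-J2 cells exposed for up to eight hours withstand roughly 10 to 1,000 times more of this mix when it is washed before homogenisation.

Check your lot by giving half a suspension two low-speed washes in medium and restoring its volume. Extract both halves identically, then compare three-hour dilution series alongside the washes and untreated wells. Discount any benefit that vanishes at matched pigment content. If it holds, verify the cytokine response, record both limits and dose washed extract at no more than half its own.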